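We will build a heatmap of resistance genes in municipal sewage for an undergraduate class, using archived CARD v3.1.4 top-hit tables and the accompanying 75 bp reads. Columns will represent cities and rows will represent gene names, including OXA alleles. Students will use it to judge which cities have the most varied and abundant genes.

**Rationale.** Reads tie among nearly identical references, so one gene can fill several rows. OXA-33 and OXA-140 are truncated versions of OXA-4 in this release and can outshine it where assembly recovers OXA-4. If tie handling gives them that advantage, their brightness partly reflects the software.

**Defining rows.** We will align the reported references within families, compare lengths and identities, and link short entries to the complete alleles containing them. We will assemble each city's reads and examine complete genes for reference coverage and runner-up matches.

**Testing a merge.** A link alone may point to the wrong allele. We will therefore run simulated 75 bp reads from OXA-4 and each close relative, including OXA-1 and OXA-31, separately through the archived pipeline. Only if OXA-4 alone yields the truncated labels will we try merging them into it, counting reads once. Kinship alone will not justify a merge.

**Display.** Rows supported by complete genes or distinguishing reads will carry allele names. Others will carry family names, with passing candidates and merged labels in the legend.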